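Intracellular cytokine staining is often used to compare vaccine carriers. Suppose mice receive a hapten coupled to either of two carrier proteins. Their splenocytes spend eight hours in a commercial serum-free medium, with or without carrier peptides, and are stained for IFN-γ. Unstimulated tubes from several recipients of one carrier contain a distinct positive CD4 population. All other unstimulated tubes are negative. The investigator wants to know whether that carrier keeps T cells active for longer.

An unstimulated tube has still been exposed to its medium. Serum-free formulations may include albumin or other proteins, and a particular immunization can prime cells that answer to an ingredient. The resulting signal can be confined to a few animals in one group, exactly as prolonged activation might be.

To separate these explanations, divide cells from each mouse in both groups between the commercial product and base RPMI. Supplement the RPMI only with 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual pyruvate and penicillin-streptomycin. Keep the incubation within 24 hours. In each medium, set up tubes with no peptide, irrelevant peptide and carrier peptides. Repeat the commercial arm even with thawed cells, since freezing could itself lower the signal.

Calculate recall as the positive percentage with carrier peptides minus that without peptide. Background that disappears only in RPMI, with recall preserved, is medium-dependent, and all groups should move to RPMI. Loss of both calls for viability and positive-control checks. Background in both media makes activation in vivo more plausible without proving it. The supporting evidence is limited, so confirm that RPMI performs in your staining protocol.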